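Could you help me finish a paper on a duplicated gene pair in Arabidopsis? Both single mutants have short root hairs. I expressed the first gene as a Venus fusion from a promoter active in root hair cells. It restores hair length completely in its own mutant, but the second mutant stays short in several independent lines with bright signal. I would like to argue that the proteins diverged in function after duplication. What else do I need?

You need to put the first protein into the second mutant without Venus. A fusion can be bright and fully rescue its own mutant, yet lack the activity or partner access needed to replace a relative.

1. Clone both coding regions untagged under the same promoter, with a separate fluorescent marker on the vector.
2. Transform each mutant with each construct and with empty vector. Grow several independent lines beside your Venus lines.
3. Compare root protein levels by immunoblot, using antibodies against the proteins themselves, so that dose is not mistaken for a tag effect.
4. Compare hair length with both empty-vector mutants and wild type, judging each direction separately.

If the untagged first protein rescues the second mutant, report substitution at that expression level. If it fails despite adequate expression and self-rescue, while the second protein succeeds, you can argue for divergence in this trait.

The evidence I know for this problem is narrow and comes from animal cells, so your lines may agree. For now, write only that the Venus fusion failed to substitute.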